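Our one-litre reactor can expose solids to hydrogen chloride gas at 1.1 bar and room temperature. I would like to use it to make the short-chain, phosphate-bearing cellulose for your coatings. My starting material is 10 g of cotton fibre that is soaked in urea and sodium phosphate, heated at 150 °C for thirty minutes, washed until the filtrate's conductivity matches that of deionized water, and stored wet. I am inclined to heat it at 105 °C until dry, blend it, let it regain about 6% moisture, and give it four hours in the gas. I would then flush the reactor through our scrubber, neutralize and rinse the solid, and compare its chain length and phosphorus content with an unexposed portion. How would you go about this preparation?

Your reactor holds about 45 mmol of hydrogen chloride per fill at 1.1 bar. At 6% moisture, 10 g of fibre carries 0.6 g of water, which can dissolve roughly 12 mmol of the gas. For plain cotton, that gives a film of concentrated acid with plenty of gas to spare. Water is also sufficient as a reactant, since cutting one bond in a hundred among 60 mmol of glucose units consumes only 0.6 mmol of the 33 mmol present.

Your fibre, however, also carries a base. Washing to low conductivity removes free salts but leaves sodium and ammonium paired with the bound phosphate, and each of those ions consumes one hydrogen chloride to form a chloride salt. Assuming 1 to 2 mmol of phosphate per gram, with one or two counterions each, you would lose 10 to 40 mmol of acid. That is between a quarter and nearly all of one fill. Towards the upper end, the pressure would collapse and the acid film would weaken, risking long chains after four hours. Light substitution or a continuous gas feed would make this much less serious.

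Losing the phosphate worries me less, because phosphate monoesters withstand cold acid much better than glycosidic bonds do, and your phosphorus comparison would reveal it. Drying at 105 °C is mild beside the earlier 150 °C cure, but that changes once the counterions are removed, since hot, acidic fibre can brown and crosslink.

That favours leaving the counterions in place. Their demand for acid is finite, and admitting more gas as the pressure falls meets it without altering the fibre.

Does anything else from the cure reach the reactor? Thirty minutes at 150 °C may leave unreacted urea and its breakdown products, and simply drying the fibre could not be relied on to remove them. However, you have washed it until the filtrate matches deionized water. Conductivity does not detect urea itself, which is uncharged, but urea is so soluble that washing thorough enough to clear the free phosphate should clear it too. The oven therefore has only water to remove, and there is no reason to prolong the heating.

I would follow your plan, drying at 105 °C just until dry, blending, conditioning to 6% moisture and exposing for four hours. Keep the reactor topped up to 1.1 bar as the fibre absorbs gas. Then flush, neutralize, rinse and compare with the unexposed portion. I am fairly confident that you will obtain short chains that retain useful phosphate.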